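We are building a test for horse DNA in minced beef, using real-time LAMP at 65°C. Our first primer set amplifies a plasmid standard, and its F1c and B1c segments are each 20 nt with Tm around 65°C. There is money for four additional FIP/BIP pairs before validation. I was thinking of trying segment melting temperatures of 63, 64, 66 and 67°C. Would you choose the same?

I would go much lower. Those segments form intramolecular stems, probably stronger than their calculated Tm suggests, and shortening them frequently speeds LAMP or suppresses false signal. Delete 5′ bases from both together, aiming at 57°C (17 nt), 52°C (15-16 nt), 47°C (14 nt) and 40°C (12 nt). Retain F2, B2 and your remaining primers. The winning length varies, so give every pair 90 minutes with replicate standards and template-free reactions. Judge each by its worst blank first and its speed second. As the evidence covers few assays, verify your choice with beef extract dilutions and about 20 negatives.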